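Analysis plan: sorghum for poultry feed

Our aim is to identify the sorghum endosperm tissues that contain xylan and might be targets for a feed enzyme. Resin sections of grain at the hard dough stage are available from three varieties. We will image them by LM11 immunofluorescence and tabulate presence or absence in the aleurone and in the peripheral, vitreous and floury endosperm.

Scores will come from alkali-treated sections. Arabinofuranosidase alone can leave false negatives: oat's subaleurone layers remain nearly blank with it but label strongly after NaOH, probably through acetyl removal.

Before labeling, we will swell sections in 2 M urea for 30 minutes, wash, apply NaOH and rinse to neutrality in PBS. Starting from 0.1 M for 30–60 minutes at room temperature, we will select the gentlest treatment giving plateau signal on intact sections. Since the oat evidence is qualitative, each sorghum tissue will be compared with adjacent enzyme-treated and buffer-treated sections, imaged identically.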